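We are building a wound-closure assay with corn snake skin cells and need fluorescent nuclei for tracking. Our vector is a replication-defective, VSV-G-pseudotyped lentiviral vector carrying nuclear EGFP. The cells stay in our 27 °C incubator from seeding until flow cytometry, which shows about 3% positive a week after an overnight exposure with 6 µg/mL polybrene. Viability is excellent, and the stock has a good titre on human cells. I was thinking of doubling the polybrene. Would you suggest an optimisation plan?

What stands out is that the cells never left 27 °C, even while the vector was on them. Your titre describes performance in human cells at mammalian temperature. In a cool incubator, delivery can be much lower, possibly because enzymes such as integrase work poorly there. Extra polybrene helps particles attach, but it would not correct that and may harm the cells.

Treat the infection temperature as a setting of its own. Sea turtle fibroblasts tolerate 12–20 hours at 37 °C and take up retroviral genes much better that way. Lentiviral delivery also works with a warm night, although its advantage over cooler infection is unconfirmed, as is the heat tolerance of your snake cells. You can check both at biosafety level 2.

First, grow cells at 27 °C to roughly 40% confluence in three six-well plates. Prepare one mixture of equal volumes of filtered supernatant and complete medium, keeping polybrene at 6 µg/mL, and add 2 mL to each of several wells per plate. Reserve one well per plate for polybrene without vector and another for medium alone. These will reveal whether any damage comes from the reagent or the heat.

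Next, hold the plates at 27, 30 and 37 °C respectively for 16 hours in humidified 5% CO₂. Then give each well 2 mL of fresh medium in place of the inoculum and move all plates to 27 °C for good.

Look for green nuclei around day three, and run the cytometer between days five and seven. Pick the temperature yielding the most viable, labelled cells that resume division. If 37 °C causes rounding or detachment, try fewer hours or settle on 30 °C. Finally, check cell shape and karyotype against the parental culture before you start tracking wounds.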